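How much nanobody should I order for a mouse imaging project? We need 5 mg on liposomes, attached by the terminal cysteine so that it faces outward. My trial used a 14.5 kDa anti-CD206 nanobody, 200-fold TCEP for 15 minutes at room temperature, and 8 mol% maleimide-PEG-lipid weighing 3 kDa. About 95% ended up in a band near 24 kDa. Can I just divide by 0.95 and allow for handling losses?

Your band is roughly three lipids heavier than the protein: (24 − 14.5)/3 ≈ 3. TCEP probably opened the buried disulfide too, so 95% overstates your yield of singly anchored nanobody. Before ordering, try reducing for just 5 minutes (or 15 on ice), desalting immediately, and coupling to 4 mol% maleimide-lipid with total PEG unchanged. Coupling should remain efficient. Because this diagnosis is inferred from migration, check beside the old sample that the product moves toward 17.5 kDa. Then divide 5 mg by that band's share of total protein.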